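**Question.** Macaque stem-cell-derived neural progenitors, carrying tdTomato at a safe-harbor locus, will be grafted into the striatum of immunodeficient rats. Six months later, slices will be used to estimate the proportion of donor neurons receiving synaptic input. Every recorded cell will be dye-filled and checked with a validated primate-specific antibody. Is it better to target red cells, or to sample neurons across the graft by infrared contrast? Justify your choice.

**Model answer.** The familiar worry is mistaking a rat neuron for a donor cell, but the antibody check deals with that under either design.

The designs differ in whether a cell must keep expressing a transgene throughout development to be included. Expression often depends on cell state, so such a requirement can exclude a functioning subgroup and shrink the population's apparent contribution. In larval zebrafish, a genetic system meant to destroy one pancreatic cell type leaves a remnant that regrows, probably because immature cells are not yet expressing it.

Here the cells passed over would be donor neurons that have lost their red signal. If they are also the best developed, targeting red cells would make the graft seem poorly connected.

In human grafts, reporters can be silenced as progenitors become neurons, even at the AAVS1 safe harbor, so fluorescent targeting may understate maturity. For macaque cells and tdTomato this is a suspicion, but infrared sampling avoids depending on the answer and is the better choice. Note each cell's brightness after selecting it, and retain every confirmed donor neuron. To test the suspicion, select antibody-positive donor cells in sections with the red channel hidden, then score native fluorescence against a threshold calibrated in live slices. Compare DCX-positive with NeuN-positive cells in each animal. Lower visibility in the more mature, NeuN-positive group would indicate that red targeting is biased.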